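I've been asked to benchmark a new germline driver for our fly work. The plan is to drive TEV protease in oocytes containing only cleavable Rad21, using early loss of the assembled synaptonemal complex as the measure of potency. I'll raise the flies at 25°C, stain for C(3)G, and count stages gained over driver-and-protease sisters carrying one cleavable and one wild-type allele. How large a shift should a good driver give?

Before guessing a number, I notice that my zero point comes from animals that are themselves being manipulated. If a procedure moves the baseline toward the expected outcome, less distance remains for the treatment to cover. In narcoleptic mice, implanting a brain cannula and infusing plain vehicle can almost stop the attacks, possibly through stress, leaving a drug little to suppress.

My reference sisters will have part of their installed cohesin cut. If that loosens the complex, perhaps because each attachment needs several intact cohesins, a true advance of four stages could read as two. I might reject a perfectly good driver.

So I can't count on a wild-type allele to protect against sudden destruction, even though null/+ flies are normal. Induced heterozygotes can show roughly half the full phenotype. Not every lab finds this, and I need to measure it with our driver. I'll keep the protease transgene heterozygous in the parent, giving me protease-free siblings of each Rad21 genotype as negative controls. Then I'll score about 30 ovarioles per genotype, report potency against those uncut siblings, and list the induced heterozygotes separately as a partial-loss group.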